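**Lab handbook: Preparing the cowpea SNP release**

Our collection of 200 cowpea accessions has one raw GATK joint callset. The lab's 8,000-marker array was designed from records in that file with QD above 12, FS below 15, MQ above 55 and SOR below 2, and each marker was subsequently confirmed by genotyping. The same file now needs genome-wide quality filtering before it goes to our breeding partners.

Marker lists usually originate in other people's samples and assays, so some positions turn out poorly called in a new sequencing dataset. Those need removing before variant quality score recalibration, because they distort training and lower the tranche cutoff. Our markers, however, were selected from this very callset under limits tighter than the standard hard filters. Cleaning would remove nothing, so follow the ordinary procedure.

1. Give VariantRecalibrator all 8,000 markers as training and truth, because they are both real and well measured here.
2. Set the prior to 13, since −10 log10(1 − 0.95) expresses 95% confidence on the Phred scale.
3. Model the raw calls using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. The input stays unfiltered because the program also needs examples of bad calls.
4. Apply the 99.9% tranche, which is a sensible start because no failing truth sites depress its cutoff.
5. Compare principal component clusters and linkage disequilibrium decay with those from high-confidence calls in the deepest samples. Tighten the tranche if clusters blur or decay accelerates, since both suggest noise.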